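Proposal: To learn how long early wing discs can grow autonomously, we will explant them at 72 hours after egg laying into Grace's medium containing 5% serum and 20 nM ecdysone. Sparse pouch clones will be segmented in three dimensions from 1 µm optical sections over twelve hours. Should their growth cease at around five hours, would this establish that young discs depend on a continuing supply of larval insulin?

Review: One might fear that bending of the disc would mimic arrest, but measuring volume in three dimensions answers that.

My difficulty is that dissection changes many things at once, and the proposal picks one as the cause. Among the things lost is the body's clearance of growth inhibitors, and a tissue held back by one can look just like a tissue short of hormone.

For young discs in this medium, adenosine is probably such a restraint. It can suppress fly cell division, and the larva normally degrades it. The five-hour figure could therefore understate autonomous growth, with insulin wrongly taking the blame.

Please add a group receiving adenosine deaminase at about 8.3 ng/ml from dissection, alongside siblings given vehicle, with no insulin added to either. Compare late volume growth and mitoses, since the evidence for the enzyme is so far qualitative. Methoprene reportedly has no benefit and needs no group. Continued growth with the enzyme would show that discs can pass five hours without added insulin, though it wouldn't prove that adenosine caused the arrest. The insulin hypothesis should be pursued only after this comparison.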